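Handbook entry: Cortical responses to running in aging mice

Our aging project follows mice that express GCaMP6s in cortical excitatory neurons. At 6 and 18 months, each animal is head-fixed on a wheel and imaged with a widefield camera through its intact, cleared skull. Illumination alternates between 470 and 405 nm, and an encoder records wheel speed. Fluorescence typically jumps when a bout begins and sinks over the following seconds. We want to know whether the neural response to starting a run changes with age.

Plan a GFP-only cohort before collecting data. Through cleared skull, running onset can produce a fast rise and slow decline without any calcium indicator. Blood absorbs excitation and emission light, so less blood brightens the image and more dims it. These signals can reach a few percent ΔF/F, rivaling calcium responses.

1. Replace the dorsal skull with glass where possible. Expect this to remove most of the fast artifact, which may arise from constricting overlying vessels. The slow decline remains, so windowed animals also need controls.

2. Image GFP-only mice at both ages, matching preparation, expression pattern, optics, behavior, and any drug treatment. This step matters most, because aging vessels could masquerade as aging neurons.

3. Process both cohorts identically so that their traces are comparable. Calculate ΔF/F = (F − F0)/F0, with F0 as baseline fluorescence. Align to onset and compare each region at similar speeds.

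4. Check that corrected GFP traces are flat both early and late. Any residual estimates the surviving artifact. The 405 nm reference cannot replace this check, even when flat, because absorption and penetration depend on wavelength. Test any correction calibrated on GFP data in held-out mice.

5. Subtract the GFP response from the GCaMP response at each age. Bootstrap mice, then onsets within mice, because bouts from one animal are not independent. Differences in brightness and background make the subtraction approximate, so claim calcium activity only where it clearly exceeds the control.

6. Favor contrasts with matched movement, which should share much of the artifact. Confirm key findings with two-photon imaging of somata or electrophysiology.

Until controls exist, report the fluorescence change and state that its neural contribution is undetermined. Running does activate cortex, but the size, timing, and extent remain uncertain. Evidence for this artifact is limited, and a correction that flattens matched GFP traces on our rig is acceptable.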